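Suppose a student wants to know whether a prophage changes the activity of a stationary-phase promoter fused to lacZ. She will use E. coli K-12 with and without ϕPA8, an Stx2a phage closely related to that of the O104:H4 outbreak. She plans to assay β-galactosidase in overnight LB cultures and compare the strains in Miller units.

**Why might Miller units mislead her?** They divide by OD. Some such lysogens grow normally in LB, then crash to roughly 10–30% of parental OD, probably through prophage induction.

**What should she check?** She should record triplicate 24-hour curves for both strains and compare phage-to-chromosome ratios in exponential starters and final cultures by qPCR. A lysogen-only fall with a thousands-fold ratio increase suggests lysis.

**What if only the lysogen's OD falls?** She should drop the overnight comparison and assay both strains at a matched stage before the decline.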